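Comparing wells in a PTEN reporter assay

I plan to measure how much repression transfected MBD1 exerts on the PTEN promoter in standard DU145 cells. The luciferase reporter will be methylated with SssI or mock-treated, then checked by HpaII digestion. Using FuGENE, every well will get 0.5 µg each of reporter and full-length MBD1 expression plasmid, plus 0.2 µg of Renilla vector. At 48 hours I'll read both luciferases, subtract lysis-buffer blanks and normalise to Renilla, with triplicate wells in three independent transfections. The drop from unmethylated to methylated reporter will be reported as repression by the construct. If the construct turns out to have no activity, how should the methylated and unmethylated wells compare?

The methylated wells should still give a lower normalised signal than the unmethylated wells, probably much lower, even if the construct does nothing.

DU145 cells have their own MBD1 and other methyl-CpG-binding proteins, such as MBD2, which recruit corepressors to methylated DNA. SssI methylates CpGs throughout the plasmid, including the CpG-rich PTEN promoter, and 48 hours is ample time for silencing. Methylation can also directly hinder the binding of some transcription factors. These effects fall selectively on the methylated reporter, just as the construct's would, so Renilla normalisation and replication cannot remove them. You would be crediting an inactive construct with the cells' own repression.

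Add wells in which 0.5 µg of empty vector replaces the MBD1 plasmid, for both the methylated and the mock-treated reporter. The construct's methylation-dependent repression is the fold drop with MBD1 divided by the fold drop with empty vector, and an inactive construct will give about 1. If full methylation alone brings the signal near background, use partial methylation to leave room for further repression.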